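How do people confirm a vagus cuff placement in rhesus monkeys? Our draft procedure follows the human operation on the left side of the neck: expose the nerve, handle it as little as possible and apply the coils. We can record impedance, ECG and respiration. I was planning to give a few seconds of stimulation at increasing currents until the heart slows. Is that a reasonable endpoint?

Change the dissection first. In this species the sympathetic trunk generally travels beside the vagus, and sometimes they share a covering. Minimal handling can leave both inside your coils, where stimulation may speed the heart. Impedance won't reveal this.

Free about 3 cm and follow the trunk all the way under magnification. If it seems absent, suspect that it has merged. Separate it, delicately opening common epineurium where necessary and preserving fascicles, and keep it outside both contacts and the anchor.

Then use breathing as your endpoint, because even a good placement barely slows the heart. With propofol and spontaneous ventilation, apply 30-second biphasic trains (30 Hz, 100 µs per phase), with at least 30 seconds of rest on either side. Your short bursts would end before the response began. Work up from 0.2 mA until 100 × (rate − baseline) / baseline is consistently below −20%, usually around 1 mA.

If tachycardia appears, search for trapped sympathetic tissue, reseat and retest. That warning rests on little evidence, and its absence cannot exclude sympathetic fibers within the vagus.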